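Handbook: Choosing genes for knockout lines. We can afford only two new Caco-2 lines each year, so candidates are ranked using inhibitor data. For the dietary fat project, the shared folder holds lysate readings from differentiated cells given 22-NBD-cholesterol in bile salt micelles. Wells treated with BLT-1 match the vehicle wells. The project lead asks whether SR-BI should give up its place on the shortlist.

1. **Keep SR-BI listed for now.** NBD can conceal its contribution, however many wells agree.
2. **Retest 10 µM BLT-1 using 21-methylpyrenyl-cholesterol alongside NBD, in 5 mM taurocholate micelles.** Expect pyrene uptake to drop over 60% while NBD holds steady.
3. **Rank using your own pyrene result.** Probe behaviour differs between labs and needs confirming locally.
4. **Test carriers, ezetimibe and SR-BI or NPC1L1 knockdown before calling NBD passive.** Concentrated ezetimibe can lower its entry into Caco-2 cells, and SR-BI loss can do so in mouse macrophages.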